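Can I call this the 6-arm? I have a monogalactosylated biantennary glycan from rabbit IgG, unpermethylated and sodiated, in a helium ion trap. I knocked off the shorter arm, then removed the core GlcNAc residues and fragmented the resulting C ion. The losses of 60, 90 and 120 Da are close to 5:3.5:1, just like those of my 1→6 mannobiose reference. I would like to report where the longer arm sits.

Yes, report the longer arm as 1→6-linked. A disaccharide reference becomes misleading when the final step in making the ion strips the 3-arm from a 3,6-branched mannose. A pure 1→6 linkage then gives roughly 4:6:1, which is easily mistaken for 1→3 or a mixture. Your final step removed the core, so the ordinary pattern applies and your direct comparison is sound. A 1→3 linkage would need a 90 Da loss at least five times each of the others. As usual, the match identifies the main isomer without ruling out a minor one.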